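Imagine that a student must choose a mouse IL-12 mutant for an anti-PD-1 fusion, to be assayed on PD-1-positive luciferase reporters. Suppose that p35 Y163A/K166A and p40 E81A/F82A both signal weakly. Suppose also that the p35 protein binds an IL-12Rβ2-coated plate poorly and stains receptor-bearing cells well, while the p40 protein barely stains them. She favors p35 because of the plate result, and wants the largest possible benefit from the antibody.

The p35 protein still stains intact cells, whatever the coated plate suggests.

Question 1. What should she expect from each fusion?

On these reporters, the p35 fusion will be about as weak with targeting as without it, while the p40 fusion will become much more potent. The likely explanation is that the antibody replaces attachment, which only the p40 mutant has largely lost. It is also possible that the p35 mutation harms signaling too much for anchoring to help.

Question 2. How should she prioritize any further mutants?

She should stain cells carrying the complete receptor with each cytokine, free of targeting antibody, and compare with wild type by flow cytometry. Faint binders that can still signal deserve the first attempt. Weak signaling or a poor plate result alone would have let the p35 mutant through.

Question 3. What should she build, and how will she see the benefit?

The benefit appears as a shift toward lower doses relative to a matched untargeted fusion. She should build p40 E81A/F82A on both anti-PD-1 and an irrelevant antibody, and titrate them together until they signal.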